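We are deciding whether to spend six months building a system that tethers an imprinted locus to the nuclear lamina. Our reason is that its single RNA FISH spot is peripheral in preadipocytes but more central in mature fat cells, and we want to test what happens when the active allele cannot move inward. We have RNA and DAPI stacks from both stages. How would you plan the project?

Label the locus DNA and its RNA in the same nuclei at both stages before building anything. Your shift could reflect RNA collecting away from a stationary gene. Develop the RNA signal with tyramide, denature, and hybridize a contrasting DNA probe. With both alleles visible, check whether spots consistently lie within about 1 µm of one in 3D, adjusting for your resolution. If many do not, find another validated allele tag, since the closest copy need not be the source. Proceed with tethering only if the active allele's DNA signal itself shifts inward.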